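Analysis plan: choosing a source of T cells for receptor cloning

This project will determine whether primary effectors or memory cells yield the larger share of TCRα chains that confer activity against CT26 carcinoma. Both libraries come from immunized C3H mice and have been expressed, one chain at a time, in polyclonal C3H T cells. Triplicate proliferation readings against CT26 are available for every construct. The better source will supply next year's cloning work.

**Endpoint.** Yield will be the number of confirmed killing chains divided by the number screened from each source. The existing readings cannot supply that numerator. Tumor-driven proliferation may overlook around half of the killers, and unequal losses could reverse our ranking.

**Candidate selection.** Every construct will be assayed in parallel against CT26 and BALB/c splenocytes, which carry the same MHC haplotype. C3H tumor cells and splenocytes will serve as controls. Each assay will have its own ANOVA with Tukey's correction. Passing requires a response significantly above the construct's backgrounds and above untransduced and vector-only cells given the same stimulator. One pass will suffice.

**Confirmation.** Candidates will be cultured with untreated fluorescent CT26 at 2:1 for 24 hours, followed by propidium iodide staining. A chain counts if target death significantly exceeds that with control T cells and the C3H tumor is spared.

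**Sensitivity check.** Because the expected loss is uncertain, we will tabulate both screens against killing by source. We will also test a sample of double negatives, extending to all of them if killers appear.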